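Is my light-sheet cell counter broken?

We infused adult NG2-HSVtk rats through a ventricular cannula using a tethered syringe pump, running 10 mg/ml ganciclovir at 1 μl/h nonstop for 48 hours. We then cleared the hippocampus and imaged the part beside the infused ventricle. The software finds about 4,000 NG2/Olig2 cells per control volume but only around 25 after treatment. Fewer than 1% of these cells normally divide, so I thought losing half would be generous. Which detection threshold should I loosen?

The telling detail is that the pump never stopped. NG2 glia divide to replace dead neighbors, and yours would have met ganciclovir whenever they did. This recruitment appears fast enough to expose practically the whole population within two days, so the resting rate does not limit the loss.

Your dose was 10 × 1 × 24 = 240 μg daily. At that level, expect about 15% to remain after one day and under 1% after two. Since 4,000 × 0.01 is 40, a count of 25 fits. Loosening thresholds would probably add debris and pericytes.

Keep the settings and hand-count double-positive cells in several subvolumes, treating each hemisphere separately. Confirm that Olig2 staining reaches the center of the tissue and that Olig2-positive, NG2-negative cells have not increased, which would suggest marker loss. Process a drug-treated wild type alongside.

Not every lab sees such complete ablation, so check yours in conventional sections. In the next cohort, give BrdU and sample during the first day to test recruitment.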